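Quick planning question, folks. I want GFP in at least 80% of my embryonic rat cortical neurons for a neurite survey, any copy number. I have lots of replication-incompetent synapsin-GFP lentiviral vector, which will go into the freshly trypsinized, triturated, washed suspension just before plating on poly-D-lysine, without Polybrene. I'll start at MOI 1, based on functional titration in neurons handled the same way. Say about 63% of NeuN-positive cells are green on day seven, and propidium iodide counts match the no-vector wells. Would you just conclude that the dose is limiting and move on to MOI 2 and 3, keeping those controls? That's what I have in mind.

At an MOI of 1, randomly distributed transducing particles leave about 37% of cells with none, because some cells receive two or more. The expected green fraction is therefore 63%, just what you describe. The same calculation gives about 86% at MOI 2 and 95% at MOI 3, with your 80% threshold crossed near 1.6. Many neurons would carry multiple copies, which your survey allows.

The main way that prediction could fail is if the neurons differ substantially in susceptibility or synapsin promoter activity. Cortical cultures do contain different subtypes and stages of maturity. However, a large resistant population would tend to pull the result below 63%, as particles made repeat hits on the susceptible cells. One dose cannot exclude a ceiling, but yours would give no hint of one, and the higher doses are themselves the most direct test. Glia are not distorting the denominator, since you are counting among NeuN-positive cells.

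Freshly trypsinized neurons may also take up vector differently from established cultures or a cell line, and omitting Polybrene can change efficiency. Those differences would matter if you had borrowed a titer from other conditions. Yours was measured functionally in neurons handled the same way, so they are already included in the dose. Seven days is reasonable for synapsin-driven GFP to appear, and reaching the predicted fraction argues against much undetected expression. Matching propidium iodide counts give no sign that vector toxicity is shaping the result. Toxicity remains possible at higher doses, but you are keeping the viability stain and no-vector comparison. Since the vector cannot spread between cells, waiting longer would not reach the neurons it missed, and you have plenty of stock for increasing the dose.

Yes, I would read that result as dose-limited and go on to MOI 2 and 3 with the same controls. Use the lower of the two that comfortably clears 80% with viability matching the no-vector wells.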